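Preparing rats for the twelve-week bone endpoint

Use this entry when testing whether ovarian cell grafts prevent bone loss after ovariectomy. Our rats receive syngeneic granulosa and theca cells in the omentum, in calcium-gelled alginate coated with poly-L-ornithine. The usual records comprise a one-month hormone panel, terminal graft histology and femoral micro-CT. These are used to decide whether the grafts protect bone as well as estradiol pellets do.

These calcium gels stay implanted beyond day 40-60, when estradiol can begin to ebb. Weak bone protection could therefore reflect a shrinking dose.

1. Assay estradiol weekly, with progesterone and gonadotropins, and schedule necropsy for day 90. Steady progesterone, low FSH and LH, and whole capsules with viable cells and minimal scarring can all accompany falling estradiol.

2. Establish the trend for every cohort. Labs differ, and the cause is unresolved. Coated omental capsules can lose output, whereas uncoated subcutaneous beads can maintain it for twelve weeks.

3. When estradiol alone decreases, investigate the gel before luteinization, and stain early and late explants with von Kossa. Calcification is a plausible but unproven cause.

4. Consider adding a strontium-gelled group beside the calcium group. This swap can stop both visible deposits and the decrease, but it has had little testing.

5. Include ovary-intact rats and empty capsules made with each crosslinker, because strontium itself affects bone.

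6. Interpret micro-CT against each animal's full estradiol curve, since the one-month value may overstate later exposure.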